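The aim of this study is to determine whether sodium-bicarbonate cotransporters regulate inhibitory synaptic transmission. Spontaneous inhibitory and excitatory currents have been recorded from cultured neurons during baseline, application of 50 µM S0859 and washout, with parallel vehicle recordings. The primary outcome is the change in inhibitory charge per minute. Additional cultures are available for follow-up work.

Interpretation will depend first on a direct test of receptor function. This dose of S0859 can remove postsynaptic GABA-A responses within minutes yet spare glutamatergic ones, so a selective loss of inhibitory charge would not identify a transporter mechanism. Because support for this action is limited, we will check it under our own conditions.

1. We will evoke currents with focal 30 µM isoguvacine in tetrodotoxin before, during and after an identical exposure.
2. Whole-cell responses at several potentials, with chloride fixed and pH heavily buffered, will be fitted to I = g(V − E_GABA). Conductance loss, 1 − g_drug/g_baseline, will be compared with vehicle.
3. Any excess loss will be matched with gabazine to establish whether receptor inhibition could explain the change in charge.
4. Transporter knockdown, verified by pH recovery, will provide the independent test.

We will conclude that cotransporters are involved only if knockdown reproduces the effect while preserving agonist-evoked conductance. Otherwise, we will report an effect of S0859 whose mechanism remains unresolved.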